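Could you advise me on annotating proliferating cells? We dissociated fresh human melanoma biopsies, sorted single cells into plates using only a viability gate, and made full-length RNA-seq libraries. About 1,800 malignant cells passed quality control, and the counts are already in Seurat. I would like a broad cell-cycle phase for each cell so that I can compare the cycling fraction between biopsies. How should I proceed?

Use the standard scoring. It can wrongly call most cells G1 in material far from its reference, such as purified S-phase mouse embryonic stem cells. Your cells are a mixed-phase human tumor population, which is the kind of material the default markers came from.

Normalize the malignant cells together, then run CellCycleScoring with the supplied S and G2/M lists. For each biopsy, divide the number of S and G2/M calls by the number of malignant cells. Read G1 as including resting cells, as usual. You do not need custom markers.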